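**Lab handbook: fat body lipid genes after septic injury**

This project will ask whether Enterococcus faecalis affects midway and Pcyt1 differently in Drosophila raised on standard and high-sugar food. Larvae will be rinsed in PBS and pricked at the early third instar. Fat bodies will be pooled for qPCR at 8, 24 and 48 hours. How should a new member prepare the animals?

1. Compare PBS with mineral oil first, alternating about 30 larvae each with identical handling. Pricking in PBS can release gut and fat body, and oil may prevent that.
2. Adopt oil if clearly more larvae are alive, intact and clotted the next day. Keep PBS if both work, and practice needle depth if neither does. Use the chosen medium below.
3. Dip the infection group briefly in bacteria at OD600 10 in PBS, so that the coating precedes the wound.
4. Transfer larvae to 50 µL of medium on eight parafilm sheets. Give controls separate, clean drops to avoid contamination.
5. Prick abdominal segment 7 or 8 laterally with a 1 µm tungsten carbide tip, so that wounds are consistent.
6. Ice every group in its medium for ten minutes before returning it to food, so that handling matches.
7. Exclude larvae with escaped tissue and pricked larvae without a melanized clot, since neither represents the intended injury.
8. Collect unwounded and sterile-wounded controls for each diet and time. Wounding alone shifts both genes for about a day, so judge infection against the sterile wounds.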